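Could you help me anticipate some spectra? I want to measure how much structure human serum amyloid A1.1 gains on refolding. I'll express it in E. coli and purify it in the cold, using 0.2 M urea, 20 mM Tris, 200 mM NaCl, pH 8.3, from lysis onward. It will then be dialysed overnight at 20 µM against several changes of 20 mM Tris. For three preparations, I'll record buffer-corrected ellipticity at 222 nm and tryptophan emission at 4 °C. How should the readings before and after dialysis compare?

A gain on refolding can be measured only if the starting material is unfolded. Residual structure or oligomers can be a concern even after strong denaturation, although 8 M urea would be expected to unfold a protein as marginally stable as serum amyloid A. Here the protein only encounters 0.2 M urea, forty times less, and is kept cold, which favours its helical, oligomeric state. For a protein of about 100 residues, a rough urea dependence of 1 kcal/mol per molar gives only 0.2 kcal/mol of destabilisation. Even at the midpoint of unfolding, that would shift the folded fraction by only about ten percentage points, and by less elsewhere. The soluble protein should therefore have most of its eventual structure before dialysis. Any protein in inclusion bodies will stay in the pellet, since 0.2 M urea will not dissolve it.

Dialysis also removes 200 mM NaCl, which could alter oligomer packing, and some protein may be lost to the membrane or to aggregation. These effects could shift the readings modestly, so spectra need normalising to the measured concentration. Any small remaining difference could not be assigned to urea removal alone.

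The readings before and after dialysis should be much the same, with similar negative ellipticity at 222 nm and a similar tryptophan emission maximum. The apparent gain will be near zero because there was no unfolding step. To measure refolding, an aliquot should be equilibrated in about 8 M urea, read against its own blank in a short-path cell, and then dialysed and read again at 4 °C, with salt and pH matched. That comparison should show ellipticity at 222 nm becoming substantially more negative and tryptophan emission moving from roughly 350 nm to shorter wavelengths.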